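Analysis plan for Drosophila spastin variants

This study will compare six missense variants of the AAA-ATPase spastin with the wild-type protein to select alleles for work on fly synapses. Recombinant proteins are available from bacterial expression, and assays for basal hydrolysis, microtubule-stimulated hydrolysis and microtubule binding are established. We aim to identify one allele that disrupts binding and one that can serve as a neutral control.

Purification condition will be a factor in every comparison. The nucleotide present during isolation can produce an apparent loss of function or obscure a real defect, and these effects can persist after brief ATP treatment.

Cells for all seven proteins will therefore be divided before lysis and processed with either no added nucleotide or 1 mM ADP in every buffer. Other components will be identical. We will record yields, quantify protein by Bradford and equalise assay ADP, calculating carryover as buffer concentration divided by dilution factor.

Outcomes will be basal specific activity, activity with saturating microtubules, their ratio, and binding and release at fixed ATP. Each variant will be compared with wild type from the same condition, with independent preparations as replicates.

An allele will qualify as binding-defective or neutral only if that result holds under both conditions. Discordant variants will be reported with both results. Agreement between assays on one preparation will not satisfy this rule.

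Because the rationale rests on one enzyme and one ADP concentration, we will pilot both purifications. Neither will be presumed to represent spastin in neurons, and assignments will be checked in flies.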